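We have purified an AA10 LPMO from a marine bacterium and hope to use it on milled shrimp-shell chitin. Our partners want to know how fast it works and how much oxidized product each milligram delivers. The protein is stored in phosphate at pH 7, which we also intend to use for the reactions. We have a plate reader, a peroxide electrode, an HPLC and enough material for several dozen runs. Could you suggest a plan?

Begin by finding out whether phosphate affects this protein. Susceptible LPMOs are reduced about tenfold more slowly in it and die sooner under peroxide. Others barely respond, and too little is known to predict which from the family.

Exchange the stock into MOPS at pH 7. Titrate 0–500 mM phosphate into MOPS containing 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM H₂O₂, holding pH constant, and read initial slopes at 469 nm. A decline flags inhibition but does not establish slower chitin cleavage.

Spend most of your protein on full electrode traces with chitin in MOPS, Bis-Tris and phosphate. Start at 100 µM ascorbate and 50–100 µM H₂O₂, and confirm products by HPLC. A single yield would confound speed with survival, so extract initial rate and total turnover individually. When consumption stalls early, a restart with new enzyme points to inactivation.

Finally, probe reduction by lowering ascorbate and chitin one at a time. One reduction fuels many cuts, so a defect may emerge only under scarcity. Give your partners both figures with the buffer specified.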